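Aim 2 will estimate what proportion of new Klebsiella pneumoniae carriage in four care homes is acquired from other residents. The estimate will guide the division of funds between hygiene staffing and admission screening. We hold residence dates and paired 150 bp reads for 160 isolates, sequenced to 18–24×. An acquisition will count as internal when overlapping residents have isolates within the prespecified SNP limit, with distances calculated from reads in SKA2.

The k-mer count threshold will be calibrated before any links are assigned. At these depths, the default minimum of 5 discards many genuine k-mers and can hide most SNPs in an alignment. Shortened distances would create false links and inflate the internal proportion.

We will run `ska cov` at k=31 on every isolate and inspect the fits, giving particular attention to the shallowest. We will select the suggested cutoff or, where greater sensitivity is needed, the histogram trough. That value, anticipated to be 3, will be passed as `--min-count` to `ska build` on the original reads. Totals from `ska nk` will be compared with genome size to flag dropout or contamination, and missing sites will be reviewed for each linked pair.

The internal proportion will be reported with depths, at the selected and adjacent thresholds. Because about a tenth of SNPs may remain undetected, borderline links will be verified by read mapping. No scaling factor will be applied, since pairwise losses in real data are not well established. If the funding recommendation depends on the threshold, the decisive isolates will be sequenced more deeply.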